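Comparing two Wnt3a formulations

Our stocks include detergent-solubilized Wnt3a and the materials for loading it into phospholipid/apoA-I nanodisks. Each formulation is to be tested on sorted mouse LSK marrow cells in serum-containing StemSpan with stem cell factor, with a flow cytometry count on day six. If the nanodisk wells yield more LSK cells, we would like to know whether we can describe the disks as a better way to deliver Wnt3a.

1. Assemble an empty batch alongside the loaded disks, from identical materials. Empty preparations raise total and absolute LSK counts in these cultures, so a win over detergent-solubilized Wnt3a does not by itself show better delivery.
2. Plate buffer and empty-disk wells beside both formulations. Equal disk doses in the two disk groups, and equal residual detergent across the plate, are sensible ways to avoid further differences.
3. Keep all four groups until day six. Do not dismiss the carrier after a 24-hour β-catenin reading, which shows no measurable response to empty disks even though they promote expansion.
4. Convert the cytometry data to total and absolute LSK cells per well, because the LSK percentage can stay flat while numbers rise.
5. Set empty disks against buffer to see the carrier's activity. It likely supplies part of the loaded disks' advantage, although disks may also keep Wnt3a active longer.
6. State the contribution of disk-borne Wnt3a as its gain over empty disks, and present the carrier's own gain beside it.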